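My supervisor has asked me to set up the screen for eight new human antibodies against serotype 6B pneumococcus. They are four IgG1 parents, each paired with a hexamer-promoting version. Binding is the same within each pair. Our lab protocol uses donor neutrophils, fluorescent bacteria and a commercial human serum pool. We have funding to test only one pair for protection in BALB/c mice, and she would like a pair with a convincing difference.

Picking the widest human serum gap could waste our one experiment. A seemingly dead parent may work with mouse complement and protect the animals, so I need BALB/c serum on the first plate.

I'm tempted to use lots, given its weak reputation, but 2.5% can support human neutrophils. I'll raise that only if my positive control hardly registers. The parallel plate gets 2.5% human serum without IgG and IgM.

Both plates get twofold series from 8 µg/mL, antibody-free wells and irrelevant IgG1. All eight antibodies also go into each serum after inactivation at 56°C for 30 minutes, which should erase complement-driven uptake.

Keeping fluorescence unnormalized, I'll divide parent by mutant concentration at the same uptake, noting lower bounds where necessary. I'll choose from the mouse results, favoring a mutant that also performs in human serum.

I should warn her that this rests on little evidence and won't predict doses. Our test will be sex-specific survival and bacteremia, with the parent given at both the mutant's dose and threefold more.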